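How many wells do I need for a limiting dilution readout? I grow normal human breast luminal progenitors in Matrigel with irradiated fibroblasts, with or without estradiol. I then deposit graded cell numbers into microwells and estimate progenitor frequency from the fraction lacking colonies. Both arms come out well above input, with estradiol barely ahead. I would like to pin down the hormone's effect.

Your estimates reflect everything acting in the gel, and fibroblasts themselves raise progenitor frequency, potentially hiding a twofold estradiol effect. Extra readout wells cannot undo that. Repeat with 50,000 progenitors alone per 96-well gel, where they can persist, and reserve feeders for the readout. Labs get mixed results, so compare equally dense gels with feeders yourself.

Check PGR, GREB1, H19 and ESR1 together after 24 hours of treatment, and possibly seven days. Although PGR usually responds, flat PGR and TFF1 alone should not disqualify cultures.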